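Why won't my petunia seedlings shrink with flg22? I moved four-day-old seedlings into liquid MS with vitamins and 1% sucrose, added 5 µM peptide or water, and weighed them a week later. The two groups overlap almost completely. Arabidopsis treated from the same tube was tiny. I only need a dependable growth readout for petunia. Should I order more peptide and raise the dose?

Most people would raise the dose, reasoning that the Arabidopsis control has cleared everything else. However, Arabidopsis responds in 1% sucrose, whereas that much sugar can conceal the growth response in poppy. Your peptide is active, but your medium is still unproven for petunia.

Keep the dose at 5 µM and set up four groups: water and flg22 without sucrose, and water and flg22 with 1% sucrose. Use at least eight seedlings in each, keep MS strength equal, and replace neither medium. After five to seven days, calculate 100 × (1 − mean treated weight / mean mock weight) for each medium. Repeat from a fresh sowing and adopt the medium with healthy controls and consistent inhibition. The effect may be modest, as poppy ends up only about a quarter lighter even without sugar.

The evidence for masking is thin and comes from poppy, so petunia may differ. If neither medium works, look for an oxidative burst with luminol on leaf discs before deciding that your plants cannot perceive flg22.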